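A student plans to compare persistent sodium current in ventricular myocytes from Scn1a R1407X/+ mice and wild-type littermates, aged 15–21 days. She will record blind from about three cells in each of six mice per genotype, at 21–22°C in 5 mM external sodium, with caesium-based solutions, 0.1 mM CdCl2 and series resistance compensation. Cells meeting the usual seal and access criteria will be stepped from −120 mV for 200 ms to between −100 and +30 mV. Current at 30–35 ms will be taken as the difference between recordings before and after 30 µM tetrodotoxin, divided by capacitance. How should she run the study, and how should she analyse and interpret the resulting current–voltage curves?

Persistent current is small, so could the subtraction mislead? At 30 µM, tetrodotoxin blocks roughly 95% of cardiac sodium current, leaving little room for a genotype bias. Leak drift in stable cells should add scatter to both blinded groups, and would show near −100 mV, where sodium channels are closed. Neither undermines the comparison.

She should proceed as planned, interleaving littermates and recording promptly once block is steady. She should plot pA/pF against voltage and test genotype and its interaction with voltage in a mixed model, nesting cells within the six mice per genotype and reporting confidence intervals. A consistently larger inward curve in mutants indicates increased persistent sodium current density.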